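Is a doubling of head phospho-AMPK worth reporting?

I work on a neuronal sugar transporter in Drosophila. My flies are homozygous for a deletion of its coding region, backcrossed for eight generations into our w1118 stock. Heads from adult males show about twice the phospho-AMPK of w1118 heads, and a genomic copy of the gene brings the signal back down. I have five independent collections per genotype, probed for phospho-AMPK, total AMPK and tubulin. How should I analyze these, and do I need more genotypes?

Compare the deletion directly with its matched w1118 background, using independent collections as your replicates. That contrast answers your question, and you already have the genotypes you need.

A doubling would call for more caution if it came from Gal4-driven RNAi in neurons. Expressing a hairpin there can raise head phospho-AMPK roughly two- to threefold even when it has no fly target, so such experiments need a driven non-targeting hairpin as their baseline. You removed the gene by deletion. None of your flies expresses a hairpin, so that control would tell you nothing about them.

You can go ahead with the ordinary analysis.

1. Confirm that the three genotypes were reared together, collected at the same age and time of day, and frozen quickly in the same way.
2. Use gels that carry all three genotypes, and quantify exposures within the linear range.
3. Divide phospho-AMPK by total AMPK for each sample. Also check total AMPK against tubulin, so that you can tell whether the amount of the kinase has changed.
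4. Average any repeat lanes from a single lysate, leaving five values per genotype.
5. Analyze the log-transformed ratios by genotype, including collection as a block if the genotypes were collected in matched sets. Test deletion against w1118 and rescue against deletion, adjusting for the two comparisons.
6. Convert the differences back to fold changes, and report them with confidence intervals and the individual points.

If the interval for deletion over w1118 lies above one and the genomic copy clearly lowers the signal, report that losing the transporter raises head AMPK phosphorylation. The backcrossing and rescue together make a stray background mutation an unlikely explanation. The result does not tell you how directly the transporter acts on AMPK, but there is no reason to discount it for being only twofold.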